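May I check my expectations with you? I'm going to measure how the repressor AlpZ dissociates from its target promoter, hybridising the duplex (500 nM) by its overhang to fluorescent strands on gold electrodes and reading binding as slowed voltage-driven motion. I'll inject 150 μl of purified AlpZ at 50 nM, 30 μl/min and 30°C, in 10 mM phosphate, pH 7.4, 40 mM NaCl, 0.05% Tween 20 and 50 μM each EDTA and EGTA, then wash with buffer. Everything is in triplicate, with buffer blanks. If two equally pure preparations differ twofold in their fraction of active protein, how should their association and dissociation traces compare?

I'll begin with what the instrument senses, which is extra drag on the moving DNA. Inactive protein that stays in solution is essentially invisible, so the preparations should behave like two concentrations of the same binder.

Could AlpZ slow the motion without recognising its target? At 40 mM NaCl, some nonspecific DNA binding is plausible, and protein stuck to the dye or surface could also give a signal. To spoil the comparison, though, this would have to rival operator binding at only 50 nM. That seems unlikely for a sequence-specific repressor, with Tween limiting adsorption. Without specific binding, I'd expect a small, quickly reversed response. Buffer blanks cannot test this, but a scrambled duplex would.

I also wonder whether 500 nM DNA could soak up the protein. That is only the hybridisation concentration, however, and unbound duplex is washed away. The small amount left on the electrodes should be far below the 7.5 pmol of AlpZ injected. Local depletion could slow association, but the initial rate would still scale with active concentration.

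For simple binding, the observed association rate constant is kon × C + koff, where C is the active concentration. I therefore expect the more active preparation to start binding twice as fast, with an observed rate constant approaching twice the other's if binding is tight. If both saturate during the five-minute injection, they will reach nearly the same plateau. Otherwise, the less active one will end lower, by at most twofold.

During the wash, C falls to zero, so the dissociation traces should superimpose once normalised to their starting amplitudes, giving the same koff. A tight complex may need a long wash to show measurable decay. If both are fitted as 50 nM, the less active preparation will show half the apparent kon and twice the apparent KD, although its active molecules bind identically.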